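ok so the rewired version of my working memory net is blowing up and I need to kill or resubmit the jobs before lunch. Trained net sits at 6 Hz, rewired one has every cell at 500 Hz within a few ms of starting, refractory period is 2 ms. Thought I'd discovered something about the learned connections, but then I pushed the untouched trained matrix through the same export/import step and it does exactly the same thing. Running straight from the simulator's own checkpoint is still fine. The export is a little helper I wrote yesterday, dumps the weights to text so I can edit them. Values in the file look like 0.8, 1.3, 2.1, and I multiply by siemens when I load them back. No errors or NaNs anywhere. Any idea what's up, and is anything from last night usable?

Kill the jobs. This is almost certainly a units error: 0.8, 1.3 and 2.1 look like nanosiemens, and loading them as siemens makes every synapse a billion times too strong. Cells then fire as soon as their 2 ms refractory period ends, which is exactly 500 Hz. Siemens is dimensionally valid, so nothing raises an error.

1. Print one weight from the checkpoint and the same weight after import. A ratio of a billion confirms nanosiemens, while a million means the file is in microsiemens.
2. Use the same explicit unit in both directions, dividing by nS on export and multiplying by nS on import, assuming that is what the ratio shows.
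3. Round-trip the untouched matrix and compare weights, source and target indices, and delays with the checkpoint. If you use numpy's allclose, compare plain numbers in nS, because its default absolute tolerance can hide differences between tiny values in siemens.
4. Run that network for a second or two and check that it sits near 6 Hz. Then briefly test one rewired network and resubmit, with the untouched round trip included as a control.

If the weights match but it still blows up, check whether the helper loses inhibitory signs or population labels, transposes the matrix, or skips other saved state such as adapted thresholds. The quickest fallback is to load the working checkpoint and rewire in memory.

Anything from last night that was simulated with the imported weights needs rerunning and tells you nothing about the learned connections. You can't rescale the results afterwards, and any weights that learned during those runs are spoiled too. The trained checkpoint and runs started directly from it are fine. Your rewired text files are probably reusable as well, since the mistake is in loading them, provided any thresholds or new weights in your edits used the file's scale.

Send the new jobs to a fresh output folder so last night's results can't slip into the analysis.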